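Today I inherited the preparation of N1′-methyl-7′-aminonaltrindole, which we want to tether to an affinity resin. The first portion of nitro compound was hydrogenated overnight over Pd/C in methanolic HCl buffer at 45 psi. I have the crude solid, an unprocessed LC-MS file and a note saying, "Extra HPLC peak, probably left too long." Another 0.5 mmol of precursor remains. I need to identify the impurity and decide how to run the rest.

The note points toward over-reduction, such as opening of the ether bridge, which adds 2 Da. But the HCl matters here. It can supply chlorine even under hydrogen, giving a monochlorinated amine, and a search for +2 alone would miss that. The evidence is qualitative and limited to a close relative, with the site and mechanism unproven, so I need to check this crude.

First I'll calculate the ions. My amine's [M+H]⁺ is 444.23, and the precursor's is 474.20. Replacing hydrogen with chlorine adds 33.96, giving 478.19.

Next I'll look for 478.19 coeluting with 480.19 at about 3:1, normally separate from the target. I'll use positive mode, because a simple chloride adduct gives the same nominal pair in negative mode. I'll also scan for +2 and for hydroxylamine at +16, then estimate the levels from the UV trace.

If the chlorinated amine is there, I'll isolate it for proton NMR. Substitution at C-1 or C-2 should leave a one-proton singlet in place of the two phenol-ring protons near 6.6–6.7 ppm. I must integrate, since the parent's pair can already look like a singlet. Any chlorinated amine has to come out before coupling, or it will attach to the resin too.

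For the remaining precursor, the important change is to leave out HCl. I can keep Pd/C and use acetic acid, starting from the free base so that a salt doesn't bring chloride back.

Raney nickel is the quicker alternative. I would dissolve the 0.5 mmol in 10 mL of ethanol, add wet catalyst in portions, and add about 4 mmol of hydrazine dropwise. It needs roughly an hour of vigorous stirring under nitrogen at room temperature, vented for gas, while the yellow fades. I would filter through Celite and wash with ethanol, methanol and hot methanol, keeping the pyrophoric cake wet. Either way, I'll repeat the LC-MS before coupling.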